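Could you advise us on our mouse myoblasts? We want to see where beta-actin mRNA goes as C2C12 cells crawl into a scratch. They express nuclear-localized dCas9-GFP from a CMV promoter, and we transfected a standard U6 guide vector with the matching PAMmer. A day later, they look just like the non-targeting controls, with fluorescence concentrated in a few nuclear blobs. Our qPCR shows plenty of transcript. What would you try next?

Those blobs are probably nucleoli holding dCas9 that has no guide. One U6 unit can fall far behind CMV-driven protein production, however plentiful the target.

Keep your spacer for now, and put three to six complete promoter-spacer-scaffold-terminator units on one plasmid. If possible, switch to doxycycline-inducible dCas9, dosing so that nuclei are visible and the cytoplasm stays dark without guide. Deliver the PAMmer as before and image after about 24 hours.

The evidence comes mainly from human U2OS cells, so run your original vector alongside. Extra copies should dim the nucleoli and brighten the cytoplasm.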